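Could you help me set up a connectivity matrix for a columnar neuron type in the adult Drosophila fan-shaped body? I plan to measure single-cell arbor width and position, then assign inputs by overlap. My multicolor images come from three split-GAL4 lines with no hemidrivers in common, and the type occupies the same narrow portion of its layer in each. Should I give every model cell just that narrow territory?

Yes, use the narrow territory and build the matrix as planned. Partial coverage deserves suspicion when an unfamiliar shape is known from only one line, because all the examples share anything that line does to them. That concern comes from a split-GAL4 line with partial fan-shaped body arbors, in which normally complete types reportedly stop short. Your shape already appears in three lines with different hemidrivers, so it has independent confirmation. A narrow arbor is also normal for a columnar neuron.

Register the stacks to a common template and mark the two edges of the layer. For each well-isolated cell, record the arbor's center and width as fractions of layer width, following the curve of the layer. Summarize by brain, so that one heavily labeled specimen does not dominate, and pool the three lines.

Next, place the model cells at their measured positions and calculate overlap with each candidate input, treating overlap as an opportunity for contact. List the lines and cell counts in your methods, and proceed with one model using the measured widths.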